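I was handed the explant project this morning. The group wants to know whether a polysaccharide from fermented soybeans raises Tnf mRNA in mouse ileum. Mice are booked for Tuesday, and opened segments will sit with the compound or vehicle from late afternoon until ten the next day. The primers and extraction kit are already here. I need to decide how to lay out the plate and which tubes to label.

These Cq values will come from tissue that spends the night shedding villi. Any induction might lie entirely in that debris, so lysing only segments could mislead me.

I'll label two tubes per well. One gets the segment. The other gets the medium plus tissue and well rinses, which I'll spin cold, trying 500 × g for five minutes. I'll check a pilot pellet for villi, then lyse pellets promptly and analyze them separately.

Villi from segments with Peyer's patches may respond more, so each mouse's treated and vehicle pieces must match for patches.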